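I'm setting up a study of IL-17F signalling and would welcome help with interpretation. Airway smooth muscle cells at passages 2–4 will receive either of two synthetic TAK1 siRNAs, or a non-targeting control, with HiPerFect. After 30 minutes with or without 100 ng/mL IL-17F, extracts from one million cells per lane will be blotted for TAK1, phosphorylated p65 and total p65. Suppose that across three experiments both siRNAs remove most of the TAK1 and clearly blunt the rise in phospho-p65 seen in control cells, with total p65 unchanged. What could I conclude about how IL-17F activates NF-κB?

The useful detail is that your control cells also receive HiPerFect and an RNA duplex. Transfection can stress cells or trigger RNA sensors that feed into NF-κB, but to explain your result it would have to affect both TAK1 siRNA groups differently from the non-targeting control. The reagent exposure is shared, and your unstimulated lanes would reveal a shifted baseline. Two independent sequences are also unlikely to produce the same off-target effect, so I would attribute the blunted response to loss of TAK1.

You could conclude that IL-17F induces p65 phosphorylation in these airway smooth muscle cells through a pathway that depends substantially on TAK1. Unchanged total p65 shows that phosphorylation has fallen while the protein remains available, and the 30-minute timing fits direct receptor signalling. Any remaining response could reflect residual TAK1 or a parallel route. A fair statement would be that TAK1 acts upstream of p65 and is required for full NF-κB activation by IL-17F, as measured by p65 phosphorylation.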